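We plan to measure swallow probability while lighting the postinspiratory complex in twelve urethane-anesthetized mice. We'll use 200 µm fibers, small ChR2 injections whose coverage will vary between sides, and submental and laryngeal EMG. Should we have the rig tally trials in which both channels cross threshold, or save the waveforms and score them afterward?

Your tally assumes that an all-or-none behavior stays all-or-none when you reach only part of its trigger. But a partly recruited circuit may switch on its outputs without coordinating them, so that every component appears although the behavior doesn't.

Your small injections could produce just that. You might expect poorly covered mice to lose the submental burst, yet sparse, uneven expression can activate both muscle groups, possibly through incomplete engagement of the swallow pattern generator. The laryngeal peak then comes first, and activity stays within the pulse and lengthens with it. The evidence is limited, but your rig would count every such trial and overestimate swallow probability.

So save the waveforms. Record water-evoked swallows in each mouse for reference, then give 25 pulses at each of five durations from 40 to 200 ms. Compute lag as laryngeal minus submental peak time, and regress burst duration on pulse duration for each animal and pattern. A swallow has a positive lag, outlasts short pulses, and has a slope near zero. Alongside swallow, laryngeal activation and no response, keep a fourth category for two-channel bursts with a negative lag and a positive slope.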